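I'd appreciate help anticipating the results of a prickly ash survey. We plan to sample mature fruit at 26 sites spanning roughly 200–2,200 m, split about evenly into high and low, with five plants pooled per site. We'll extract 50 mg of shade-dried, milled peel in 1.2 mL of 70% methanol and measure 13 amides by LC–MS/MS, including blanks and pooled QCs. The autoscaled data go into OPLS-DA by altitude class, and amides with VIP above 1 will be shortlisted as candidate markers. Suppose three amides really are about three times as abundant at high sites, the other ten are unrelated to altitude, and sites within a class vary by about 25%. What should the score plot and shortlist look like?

Your handling matters mainly because unsaturated sanshool-type amides can oxidize or isomerize. Shade-drying exposes them to air, and milling warms the peel and opens its oil glands. However, similarly treated samples should suffer similar losses, and erasing your difference would take an extra loss of about two-thirds at high sites alone. The methanol, at 24 mL per gram, is ample for extraction, but also brings out compounds that suppress ionization, and abundant amides could saturate the detector. A dilution of your pooled QC will check this, and modest compression would leave a threefold contrast obvious.

OPLS-DA can also manufacture separation from 26 samples, so it is worth comparing signal with chance. A threefold difference with 25% variation gives each real marker a correlation with class of roughly 0.9, whereas unrelated amides scatter around zero with a standard deviation of about 0.2. Because squared VIPs average one, three strong markers push the others well down. An unrelated amide would need a chance correlation of about 0.45 in either direction to pass, which happens roughly 2% of the time. Overfitting will not be driving this split.

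Expect two clearly separated groups along the predictive axis, with within-class scatter on the orthogonal axis and probably a wider high-altitude cluster. The three real amides should have predictive VIPs near 1.9, with most others below 0.7. Your likeliest shortlist is exactly those three, with roughly a one-in-five or one-in-six chance of a marginal extra. Cross-validation and label permutation should comfortably support the model.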